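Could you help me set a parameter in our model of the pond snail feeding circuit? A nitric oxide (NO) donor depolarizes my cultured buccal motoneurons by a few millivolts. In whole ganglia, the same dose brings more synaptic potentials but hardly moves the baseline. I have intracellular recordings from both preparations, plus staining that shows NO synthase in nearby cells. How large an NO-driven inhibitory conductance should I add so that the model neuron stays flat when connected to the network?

Hold off on fitting that conductance. Culturing removed the cell's ambient NO along with its synapses. If the stained neighbors already release enough to saturate the response, extra NO will do little, and your fit would create inhibition that does not exist. The extra synaptic potentials do not by themselves imply a net hyperpolarization. Test for this saturation, called occlusion, first.

1. Incubate one group of ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours to suppress NO synthase. Give another group vehicle for the same time. If needed, lengthen the incubation until any recovery levels off.

2. Apply the dose you used in culture. The donor bypasses the blocked enzyme, so it can still act on the downstream targets.

3. Measure the potential between spikes before application and at 30 seconds and 3 minutes. Calculate each response as after minus before.

4. Compare inhibited and vehicle ganglia directly. This is the deciding comparison, because recovery toward the culture value supports occlusion.

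5. Check that inhibition makes the baseline more negative, and that an NO scavenger does likewise in separate ganglia. The evidence for this approach comes from one cell type, without direct NO measurements, so these checks matter.

Do not substitute cadmium or low-calcium saline. Besides blocking synapses, they can reduce NO synthesis and silence the calcium-activated potassium channels that NO inhibits.

If the response returns, model a saturating NO effect with the resting NO level near its plateau. If it does not, examine incomplete inhibition, drug access, changes caused by culturing, and opposing synaptic input. Add the conductance only once you have independent evidence for it.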